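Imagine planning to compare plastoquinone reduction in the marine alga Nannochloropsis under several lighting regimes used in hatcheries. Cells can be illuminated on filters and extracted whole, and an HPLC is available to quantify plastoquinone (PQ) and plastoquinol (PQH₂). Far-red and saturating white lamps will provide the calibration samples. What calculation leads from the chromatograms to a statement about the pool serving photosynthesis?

The PQH₂ peak arises from everything the solvent extracts, whether it was serving photosynthesis or held in storage. The measured fraction is therefore

F = PQH₂/(PQ + PQH₂) = pr + b,

where p is the photoactive share of the total, r is that pool's reduced fraction, and b is stored PQH₂ relative to the total.

If far-red light sets r to zero and saturation sets it to one, then F_ox = b and F_red = p + b. This gives the index

I = 100 × (F − F_ox)/(F_red − F_ox).

Reading I as 100r requires the stored contribution to stay fixed. Should b rise by d, the index gains 100d/p, so nothing confines it to 100.

Overshoot does occur in one CO₂-supplemented, photoautotrophic Chlamydomonas strain on filters. There F is about half after brief saturation, even with PQH₂ oxidation inhibited by DBMIB, and roughly two-thirds after five minutes of weak white light favoring photosystem II. Exchange between the pools is the probable cause. Whether Nannochloropsis overshoots is not established, so the procedure includes a test.

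1. Deposit cells on glass-fiber filters. The workable load for Chlamydomonas is 10–15 million.
2. Obtain F_ox with 50 µmol m⁻² s⁻¹ of light above 700 nm for ten minutes, and F_red with 2,000 µmol m⁻² s⁻¹ of white light for 30 seconds.
3. Match each saturated filter with another from the same replicate culture, handled for the same time but given the most reducing regime at its usual length.
4. Grind promptly in dry ice-cold ethyl acetate while illumination continues.
5. Find F by dividing the PQH₂ in a plain aliquot by that in an aliquot completely reduced with 5 mM NaBH₄.
6. Reject the reference as an upper bound if the regime consistently yields the larger F.

Since neither reference enters F, placing this whole-cell fraction before I is the first remedy to try. Use saturation as a calibration point, and publish I at its full calculated value.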